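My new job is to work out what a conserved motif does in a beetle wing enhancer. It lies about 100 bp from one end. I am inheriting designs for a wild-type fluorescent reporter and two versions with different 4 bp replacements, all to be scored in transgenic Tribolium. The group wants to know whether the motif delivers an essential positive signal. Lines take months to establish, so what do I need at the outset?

Two dark mutants would be tempting to believe. Yet the mouse Shh limb enhancer goes dark with small changes at one site and still drives a reporter when that entire end is missing. I should find out whether mine does likewise.

I'll cut back past the motif to two different depths, since a few dozen extra bases can matter, and score those lines beside the full-length ones. If cuts and replacements both weaken expression, a positive input is a fair reading, allowing for whatever else I cut away.

What if the shortened versions shine? My money would be on the mangled patch jamming an otherwise capable enhancer. My first try would be flipping that stretch, with and without a replacement, at a couple of sets of boundaries. Both flips shining would tell me that arrangement matters, though not how.

I'd still have a nagging suspicion of an activator paired with a repressor next door, especially if flipping did not help. That calls for neighbor mutants, alone and combined with a replacement. Nor would I call the region expendable in the genome without editing it there.

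I'll start with five constructs: the inherited three and two truncations.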